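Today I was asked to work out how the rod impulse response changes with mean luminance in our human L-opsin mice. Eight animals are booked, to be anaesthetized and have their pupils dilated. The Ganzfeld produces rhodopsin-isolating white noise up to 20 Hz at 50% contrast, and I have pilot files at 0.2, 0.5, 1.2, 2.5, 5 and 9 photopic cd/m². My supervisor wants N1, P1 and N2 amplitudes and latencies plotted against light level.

My main decision is which levels belong on those plots. At 0.2 and 0.5 cd/m², I expect N1 around 32 ms, P1 around 60 ms and N2 at 105 to 140 ms. From about 2.5 upward, I may see a cone-like waveform turned over, positive at about 15 ms and negative at about 40 ms. It can be nearly as big as the directly driven cone response, so a peak finder would return a convincing but false N1.

I therefore need L-opsin-isolating runs too. At each level I will record both stimuli twice at matched mean chromaticity, and add a steady background for noise. Everything, including the noise, gets cross-correlated with the relevant pigment's excitation. Using an LED waveform could flip the result artificially.

Before placing any markers, I will overlay each rhodopsin trace on the noise, the 0.2 cd/m² trace and that level's L-opsin trace multiplied by −1. Signed correlations will support the classification, whereas r² would score a mirror image as a perfect match. I will make no assumption about 1.2 cd/m². Results elsewhere are mixed, so I must check whether our mice reverse at all, and at what level.

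Rod-shaped levels go on the curves. Inverted ones go in a separate panel exactly as recorded. Flipping them would invent rod measurements, and zeros would imply that nothing responded.

For the retained traces, the first 6 ms supplies the baseline for N1 and N2. P1 is measured from N1, and latencies run from zero lag. I will correlate the duplicates sample by sample and be wary of 2.5 cd/m², where they may barely agree.

If the inversion appears, I can mention sign-inverting signalling through horizontal cells as a possibility, since gap junctions would preserve the sign. A small silencing error is unlikely to give so large a response, but I will describe the cause as unresolved.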